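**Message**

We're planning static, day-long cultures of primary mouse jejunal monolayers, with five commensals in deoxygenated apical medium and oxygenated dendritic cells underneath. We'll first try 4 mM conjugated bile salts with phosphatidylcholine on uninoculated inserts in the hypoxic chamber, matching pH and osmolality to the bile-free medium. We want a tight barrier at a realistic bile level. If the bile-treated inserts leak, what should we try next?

**Reply**

Most people would suspect that the bile had shifted pH or osmolality, but you will have matched both.

I would look at the gap between the culture you're testing and the one you intend to use. Cells in simplified surroundings often yield to treatments that they resist in fuller ones. The antibiotic targocil, for instance, stops staphylococci in broth by blocking export of a wall polymer, yet in serum even large doses can inexplicably fail to stop that polymer accumulating.

Your uninoculated insert may be the broth in that story. Its failure could persuade you to dilute the bile or abandon a sound model.

In comparable duodenal cultures, bile by itself and commensals by themselves can each break the epithelium, whereas together they leave it healthy. No one knows how, and I can only suspect that mouse jejunum does likewise.

So add the bacteria before settling for less bile. With dendritic cells and apical hypoxia in place, test 0, 2, 4 and 8 mM, at four parts bile salt to one of phosphatidylcholine, both sterile and inoculated. Read live/dead staining and Lucifer Yellow passage, and confirm that inoculation worked in any damaged combined wells. If the protection carries over, combined wells should resemble hypoxic wells given neither component. Use the dose nearest your physiological target that achieves this, however bad the single-component wells look.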